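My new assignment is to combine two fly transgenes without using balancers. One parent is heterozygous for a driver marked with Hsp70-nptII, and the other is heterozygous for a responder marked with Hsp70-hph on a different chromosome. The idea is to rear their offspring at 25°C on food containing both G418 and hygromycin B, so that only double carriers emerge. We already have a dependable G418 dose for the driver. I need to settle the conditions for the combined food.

Most people would add hygromycin to the established G418 food and reduce it if too few flies emerged. That could just let in flies lacking the responder. Uninduced Hsp70 can make enough NptII for protection while making too little Hph, so our G418 success tells me little about the second marker.

I will build in induction. Starting 24 hours after adding parents, the vials will stand three-quarters deep in 37°C water for 30 minutes, with repeats on days 3, 5 and 7. Then the parents come out.

The requirement varies with insertion site, and the hph evidence rests on a single insertion. I will first test the responder cross and non-carriers over a hygromycin series, including vehicle, with four heated and four unheated vials at each dose. I want the lowest dose that eliminates non-carriers and spares carriers.

Then I will check the drugs together, since I cannot assume their doses combine harmlessly. Double carriers make up a quarter of the offspring, so I expect about 25% of the equally heated vehicle yield, with both transgenes present by PCR.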